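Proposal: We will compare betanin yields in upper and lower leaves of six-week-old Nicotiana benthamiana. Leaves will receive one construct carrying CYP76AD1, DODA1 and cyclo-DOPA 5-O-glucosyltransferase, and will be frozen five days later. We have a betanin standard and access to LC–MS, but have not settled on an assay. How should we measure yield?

Review: The product has isomers of the same mass and colour, and a signal shared with something else can inflate a yield. Fluorescent impurities do this when they migrate with labelled DNA on a gel. However, the second substance must actually be present. When this plant is left to attach the sugar itself, it appears to make mainly gomphrenin I, probably by glucosylating position 6, and that can pass for betanin.

Your construct supplies an enzyme that directs glucose to position 5, so expect betanin and essentially no gomphrenin I. The ordinary assay will do. Extract on ice, run on C18, integrate the betanin peak at m/z 551 against your standard curve, and report milligrams per kilogram of fresh leaf.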